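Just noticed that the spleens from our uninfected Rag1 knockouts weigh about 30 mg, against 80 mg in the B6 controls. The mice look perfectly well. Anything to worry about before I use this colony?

No, that's normal for Rag1 knockouts. They have no mature B or T cells, which make up most of the cells in a B6 spleen, so 30 mg against 80 mg is about what you'd expect. A tiny thymus and hard-to-find lymph nodes are normal too.

Go ahead and use the colony. If you plan to analyze spleens, expect far fewer cells per mouse, and report absolute numbers, because NK and myeloid percentages will look inflated.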